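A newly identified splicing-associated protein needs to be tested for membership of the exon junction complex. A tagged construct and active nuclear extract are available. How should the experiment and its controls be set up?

Splice a radiolabelled substrate in the presence of the tagged protein, then ask whether it precipitates the region 20 to 24 nucleotides upstream of the exon junction.

1. Express the protein in 293T cells and add that extract to your nuclear extract. Prepare tagged eIF4A3 and empty-vector extracts as positive and negative controls, matching tag levels.
2. Splice MINX or a similar substrate for 60 to 90 minutes at 30°C. Include an intronless version and one with a first exon of about 15 nucleotides, too short to carry an EJC.
3. Keep 10% as input, IP in 150 mM NaCl with 0.1% NP-40, and run a denaturing gel. Compare IP with input for each band, looking for enrichment of full-length spliced mRNA over both control RNAs.
4. Map binding by oligo-directed RNase H cleavage after splicing. The candidate should bring down the fragment containing the EJC site, as eIF4A3 does.
5. Test for RNase-resistant co-IP of eIF4A3, MAGOH and Y14, ideally reciprocally with endogenous protein.

Splicing-dependent binding at the right position, together with core association, supports membership. Recovery of only intermediates or lariat suggests a spliceosomal factor. Washing at 150, 300 and 500 mM salt shows how stable the association is. Also try 1% Empigen BB during binding and washes, which strips loosely recruited eIF4A3 from spliceosomes but leaves the assembled core on RNA without crosslinking. If your candidate still recovers mRNA, it is stably bound, though not necessarily touching RNA. Loss doesn't exclude membership, as later-joining factors may not resist Empigen.

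Before trusting a negative, move the tag to the other end and try cellular IPs, since peripheral factors may load poorly in vitro.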